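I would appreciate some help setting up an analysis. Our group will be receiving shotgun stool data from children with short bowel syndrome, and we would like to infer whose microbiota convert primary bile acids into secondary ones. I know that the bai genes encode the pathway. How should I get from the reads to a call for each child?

Above all, keep the genes separate. Nearly all of these children will have hits to baiA, baiB, baiCD, baiF and baiH, whether or not they make appreciable secondary bile acids. A mostly complete pathway will look convincing and still give you false positives.

Begin with a database representing Dorea sp. AM58-8, Eubacterium sp. c-25, Clostridium scindens and the uncultured Oscillospiraceae CAG:103 and UBA11811, and then apply an 80% identity cutoff. Many carriers have divergent proteins, so negatives from a small database are unreliable. A looser cutoff is a poor substitute, since it can accept baiE-like genes that belong to no complete operon.

Next, send a subset of stools for bile acid measurement, making sure it includes non-producers. For each gene, count detections among producers and among non-producers.

Try baiE as your deciding gene. Hits to baiG and baiI add confidence, but do not reject a sample for lacking them, because gene sets vary among carriers. When baiE proves to follow the measured bile acids, use it to call the full set.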